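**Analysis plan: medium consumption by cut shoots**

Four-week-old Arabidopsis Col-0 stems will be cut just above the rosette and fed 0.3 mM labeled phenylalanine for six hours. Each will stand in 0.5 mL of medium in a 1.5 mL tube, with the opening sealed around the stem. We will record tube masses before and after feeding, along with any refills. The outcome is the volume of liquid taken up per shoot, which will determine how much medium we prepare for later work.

Uptake will be calculated from mass loss.

This feed leaves free labeled phenylalanine and p-coumarate some twenty to thirty times more concentrated in the lowest 2 cm than in the stem above. A study of those pools would need to sample the base separately, because whole-stem extraction dilutes them. Our outcome, however, is liquid leaving the tube, and weighing measures that wherever the label ends up. The seal keeps direct evaporation negligible.

Each tube will be weighed with its medium and seal, but without the shoot, at the start and at six hours. Any drop clinging to the cut end will be returned to the tube before the final weighing. Tubes will be resealed after each refill. For each shoot:

Volume taken up = (starting mass + mass of refills − final mass) / density of medium.

We will take the density as 1.00 mg/µL, exclude spilled tubes, and report the mean, standard deviation and range. No tissue segments are required, and later batches of medium will be sized from these weighings.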